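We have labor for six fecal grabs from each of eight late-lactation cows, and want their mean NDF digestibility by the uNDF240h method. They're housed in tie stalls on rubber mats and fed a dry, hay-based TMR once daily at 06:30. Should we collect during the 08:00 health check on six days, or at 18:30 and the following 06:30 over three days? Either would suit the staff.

Your options differ in what they average over: one covers more days, and the other more parts of the day. Extra days smooth out irregular fluctuations. They do nothing about a fluctuation that returns on schedule, since you meet it in the same state each time.

The concentration of uNDF240h in feces does return to a low each morning, probably through the uneven passage of digesta that accompanies meals and rumination. Your health check falls ninety minutes after feeding, so that option would give you six marker-poor samples per cow. You would get a convincing-looking mean that credits the cows with digesting less fiber than they do.

Take the second option. In cows fed as yours are, both the marker and the digestibility derived from it tend to be at a minimum for 0–4 hours after feeding and near a maximum at 12 hours. Pairing hour 12 with hour 24, taken as the next feed arrives, lets peak and trough roughly cancel. The supporting evidence is modest, but the average should lie nearer the daily mean. Give both times equal weight across the three days. If the evening visit becomes impossible, replace the pair with a single collection at 14:30, eight hours after feeding.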